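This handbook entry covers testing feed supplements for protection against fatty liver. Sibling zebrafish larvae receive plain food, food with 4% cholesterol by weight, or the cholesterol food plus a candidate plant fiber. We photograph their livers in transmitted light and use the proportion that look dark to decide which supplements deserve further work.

1. Feed each diet twice daily for about a week from day 5 or 6, so that all groups have equal exposure.
2. Transfer every group to clean water and withhold food for 48 hours. This step matters most, because opacity builds over two days. After no fast or a one-day fast, a quarter to a third of affected larvae may look clear and be mistaken for protected animals.
3. Anesthetize and image with fixed illumination, exposure and white balance, so that pictures are comparable.
4. Score each liver and calculate its mean gray value divided by that of adjacent muscle. A lower ratio provides a numerical measure of darkening.
5. Require clear livers in the plain-food group, because starvation can produce steatosis independently.
6. Check promising supplements with Oil Red O, since opacity is indirect and says nothing about lipid type, inflammation or fibrosis.
7. Image individually housed larvae at 0, 24 and 48 hours in each new stock, because the timing is only lightly tested. Adopt the interval that best separates cholesterol from plain food, and report effects on fasting-associated steatosis with that interval stated.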